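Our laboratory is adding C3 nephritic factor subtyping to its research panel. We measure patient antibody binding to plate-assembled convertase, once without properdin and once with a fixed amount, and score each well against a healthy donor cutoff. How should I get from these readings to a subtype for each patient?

An antibody can remain ELISA-positive with added properdin even though properdin prevents it from stabilizing the convertase in serum. Two positive wells therefore cannot establish independence.

Measure stabilization in hemolytic time courses with and without a properdin inhibitor, scoring each after its own normal control reaches background. Dependent antibodies work only with properdin, independent ones either way, and inhibited ones only without it. Support each call by titrating properdin in the ELISA alongside functionally typed references, since validated thresholds are lacking. Until then, report the binding values and leave the subtype undetermined.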